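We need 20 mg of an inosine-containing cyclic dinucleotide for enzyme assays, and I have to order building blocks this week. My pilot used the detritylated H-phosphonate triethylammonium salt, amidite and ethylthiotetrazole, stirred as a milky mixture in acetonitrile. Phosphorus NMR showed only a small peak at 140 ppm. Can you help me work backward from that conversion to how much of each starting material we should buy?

An order scaled from that pilot could greatly overstate your needs. The milkiness suggests that much of the salt never dissolved, so buying extra amidite or another activator would miss the cause.

First repeat the pilot with an acid and pyridine treatment, which can improve solubility even with the trityl already gone. Verify acid compatibility, then combine 0.10 mmol salt, 1.2 mL dichloromethane, 18 µL water and 1.2 mL of 6% dichloroacetic acid in dichloromethane. Ten minutes later, add 1.8 mmol pyridine. Evaporate, and repeat three times from dry acetonitrile, with no wash or column.

When the residue has fully dissolved in 0.25 mL dry acetonitrile, introduce 0.13 mmol amidite in 0.75 mL more. Add no activator, since residual pyridinium dichloroacetate likely fills that role. Stir for 10 minutes at room temperature, repeat the NMR, and oxidize with 0.30 mmol tert-butyl hydroperoxide for 30 minutes.

The data are too sparse to predict your gain. Finish cyclization and deprotection, then divide your target moles by that overall fractional yield. Order that much H-phosphonate and 1.3 times as much amidite, plus a reserve.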